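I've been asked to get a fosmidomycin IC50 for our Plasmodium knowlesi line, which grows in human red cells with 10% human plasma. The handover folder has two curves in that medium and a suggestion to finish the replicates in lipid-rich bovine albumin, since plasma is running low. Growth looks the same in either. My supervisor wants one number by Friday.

I shouldn't pool these. In P. falciparum, even 10% plasma blunts fosmidomycin by supplying salvageable lipid, probably geranylgeraniol, and delipidation lowers the IC50 roughly threefold. Salvage matters once synthesis is blocked, so matching growth proves nothing. That figure may not hold for P. knowlesi. I'll split each donor's remaining plasma, delipidate and dialyze half, restore fatty acids and cholesterol, and measure IC50(whole)/IC50(delipidated) side by side. Each medium gets its own number, and none gets labeled salvage-free: albumin carries geranylgeraniol, and delipidated cultures may retain prenols.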